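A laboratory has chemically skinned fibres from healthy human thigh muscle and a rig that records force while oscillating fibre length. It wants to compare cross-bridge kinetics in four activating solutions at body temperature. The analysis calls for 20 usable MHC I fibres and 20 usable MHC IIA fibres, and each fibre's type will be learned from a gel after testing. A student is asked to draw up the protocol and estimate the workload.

**1. Do the fast fibres need a cooler bath or many spares?**

Neither should be necessary. They reputedly deteriorate above 15–25°C, but extrapolating from that can exaggerate losses tenfold, probably because damage depends on attachment and imposed movement. With fixed ends, a cool first activation and tiny oscillations, expect roughly 95% of either type to withstand three minutes at 37°C. Cooling can also reverse a solution's effect on kinetics.

**2. How should each fibre be tested?**

Fix the ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips there. Use solutions containing 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and reset their length. Warm to 37°C in relaxing solution over 1–2 minutes, rezero force and pass through low-EGTA pre-activating solution.

Record plateau tension in the four solutions in random order. Without relaxing, repeat that order, oscillating by 0.05% of fibre length at 3–200 Hz for about 40 seconds each.

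Fit the complex modulus with Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. A and k describe viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc are force-production and detachment rates. Reject poor fits and fibres losing over 10% tension across a sweep.

**3. How many fibres are needed?**

Divide the target by the retained fraction and the scarcer type's share, initially 35% for MHC I. This gives 20/(0.95 × 0.35), or 61 fibres, rising to 65 with a cautious 12% exclusion allowance. Preparation breakages may be extra.

The evidence is narrow, so track losses by type and solution, and inspect fixation and handling if they clearly exceed 12%. Do not assume this survival for large length changes, longer activations, MHC IIX fibres or diseased muscle.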